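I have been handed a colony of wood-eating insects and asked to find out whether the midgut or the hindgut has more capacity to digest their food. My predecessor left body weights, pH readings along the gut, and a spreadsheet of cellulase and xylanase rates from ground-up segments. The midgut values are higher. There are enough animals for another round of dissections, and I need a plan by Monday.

I must get the contents out of each segment before I grind anything. Midgut wood sits inside the peritrophic membrane, so enzymes in the wall probably cannot attack it. If the wall holds most of the midgut's activity while hindgut activity is mainly luminal, that spreadsheet could have the order backward. Dividing by protein or weight would not rescue it.

I will slit each segment, membrane included, in about 100 µL of cold buffer at its luminal pH. Fluid and particles go into one tube, and the unscraped wall goes into another. Then I can sonicate and spin. Enzymes stick to wood, so I will also wash the pellets with protease inhibitors and extract them with mild detergent.

After assaying against blanks at each region's pH, I will add both extracts' total activities, divide by body mass, and sum the hindgut compartments. My comparison is between luminal totals within each replicate.

I should not assume a reversal, since the evidence is narrow and some termite midgut activity is mostly luminal. My wall samples will show which case I have. I will also check that wall plus contents roughly matches intact segments from spare animals.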